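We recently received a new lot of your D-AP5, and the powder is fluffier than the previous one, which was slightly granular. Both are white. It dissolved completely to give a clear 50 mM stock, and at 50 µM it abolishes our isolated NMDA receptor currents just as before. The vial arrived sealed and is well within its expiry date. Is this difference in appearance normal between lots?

Yes, that kind of difference is normal between lots. Whether a powder is fluffy or granular depends on how it was crystallized, dried and milled, and small differences in those steps change its particle size and bulk density without changing the compound. The same mass can therefore look like considerably more material in the vial.

Your own checks are the ones that matter. The powder is white, it gives a clear 50 mM stock, and it abolishes isolated NMDA receptor currents at the usual 50 µM. With a sealed, in-date vial, there is no reason for further testing or a replacement, and you can carry on using it as before.

When you make the next stock, use the molecular weight on this lot's label or certificate of analysis, since water content can vary between batches. Fluffy powder picks up static and scatters more easily, so let the vial reach room temperature and tap or briefly spin it down before opening. Keep the stock in single-use aliquots at −20 °C, and note the lot number in your records.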